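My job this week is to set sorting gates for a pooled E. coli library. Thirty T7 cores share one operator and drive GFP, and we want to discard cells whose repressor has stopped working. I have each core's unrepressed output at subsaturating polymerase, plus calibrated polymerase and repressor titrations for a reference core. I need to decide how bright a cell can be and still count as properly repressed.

A gate at the reference floor would discard healthy strong-core cells. Even saturating repressor leaves leak proportional to x = T/K_A, polymerase over the core's activation constant.

I'll fit G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx to the reference, with R as repressor and m free. Its plateau gives the operator's δ = (floor − β)/x. Unrepressed outputs supply the other K_A values, so each expected floor is β + δx. After checking the strongest core directly, I'll gate subpools of similar drive separately, allowing for cell-to-cell spread.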